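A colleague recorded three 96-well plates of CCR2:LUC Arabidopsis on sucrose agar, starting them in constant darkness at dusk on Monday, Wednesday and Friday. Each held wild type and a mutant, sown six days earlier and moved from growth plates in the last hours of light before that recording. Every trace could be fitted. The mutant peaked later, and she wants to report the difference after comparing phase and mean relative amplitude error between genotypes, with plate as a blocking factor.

Each plate was loaded just before its own starting dusk, so none spent an extra light/dark cycle waiting. Staggered starts cause trouble when plates are loaded together and then queue in the growth cabinet. Cycles in the wells can weaken the later rhythms in darkness and delay phase by roughly an hour apiece. Here, time in the wells was minimal and equal, and seedling ages matched. Since every trace was fitted, the ordinary mean error also leaves nobody out. She should run her comparison as planned and report the phase difference with its uncertainty.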